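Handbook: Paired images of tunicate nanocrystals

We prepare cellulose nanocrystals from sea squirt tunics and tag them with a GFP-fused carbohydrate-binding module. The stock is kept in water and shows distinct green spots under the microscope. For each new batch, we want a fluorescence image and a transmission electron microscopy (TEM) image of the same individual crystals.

1. Mix 0.002 mg/mL crystals with an equal mass of 2% gelatin. Crystals in water move and clump while drying between microscopes, whereas 1% gelatin holds them apart, fluorescent and visible in TEM.
2. Warm at 45 °C for 15 minutes to blend, then cool.
3. Leave 5 µL on a coated finder grid for 2 minutes, then blot to thin the layer.
4. Record fluorescence promptly, before drying dims GFP.
5. Dry for TEM without rinsing, which could dislodge crystals. Confirm that neighbor patterns match, since tunicate material needs its own validation.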